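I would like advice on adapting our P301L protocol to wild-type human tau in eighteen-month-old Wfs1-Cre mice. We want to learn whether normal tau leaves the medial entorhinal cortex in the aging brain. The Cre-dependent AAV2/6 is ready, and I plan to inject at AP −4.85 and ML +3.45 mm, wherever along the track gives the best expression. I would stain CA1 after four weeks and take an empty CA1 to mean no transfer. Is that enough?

In Wfs1-Cre mice, entorhinal tau's destination depends on injection depth. With P301L at your coordinates, DV −3.3 gives CA1-selective spread, while −3.7 gives dentate spread and weaker CA1 labeling. Sparse CA1 staining could therefore conceal transfer elsewhere.

That pattern has limited support and may differ with your construct and older animals. Test both depths in aged littermates using a Cre-dependent reporter, with Wfs1 and reelin co-staining. Choose the depth whose axons end in CA1 stratum lacunosum and spare the dentate molecular layer.

For the tau cohort, locate each injection's center and lower edge while blind to the hippocampus, and analyze dorsal and ventral placements separately. Across sagittal sections about 0.9 to 3.2 mm lateral, count somata reaching twice the human tau signal of negative neurons in the same image. Convert to counts per area and subtract dentate from CA1 for each mouse.

Include one-week brains, where tau should remain largely entorhinal, and use in situ hybridization to detect direct expression in Wfs1-positive CA1. Inspect both subfields and the subiculum before reporting no detectable transfer.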